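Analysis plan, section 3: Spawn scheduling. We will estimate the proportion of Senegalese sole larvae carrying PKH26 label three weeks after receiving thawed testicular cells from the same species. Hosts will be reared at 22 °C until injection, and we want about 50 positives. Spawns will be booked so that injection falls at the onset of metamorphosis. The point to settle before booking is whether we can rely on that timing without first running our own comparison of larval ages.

Yes, we can, because our species, thawed cells and rearing temperature are those for which this timing is known to work. Injection at onset leaves about a quarter of larvae labelled, more than twice the proportion from day 6, 16 or 20, so neither the earliest injectable larvae nor older spares will be substituted.

The outcome will be larvae with abdominal label divided by larvae injected, with survival reported separately. We will book hatching for ten days before the session and inject about 250 larvae as they begin metamorphosis, at around 5.2 mm.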